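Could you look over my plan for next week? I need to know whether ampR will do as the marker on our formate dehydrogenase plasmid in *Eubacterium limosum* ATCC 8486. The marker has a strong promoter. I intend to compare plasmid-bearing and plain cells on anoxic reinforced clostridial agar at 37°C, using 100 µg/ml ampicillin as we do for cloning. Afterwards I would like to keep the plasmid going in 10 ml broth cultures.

Build the test around carbenicillin. On your agar, ampR selects at about 15–25 µg/ml of that drug, whereas ampicillin plates can make it look inactive. Your cloning dose is far too high.

Spot both strains on each antibiotic at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, keeping those close middle steps, and find where only the plasmid-bearing cells grow. If about 5 µg/ml ampicillin stops plain cells in your broth while the carriers grow, it can serve for liquid maintenance. For plates, begin with 20–25 µg/ml carbenicillin.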